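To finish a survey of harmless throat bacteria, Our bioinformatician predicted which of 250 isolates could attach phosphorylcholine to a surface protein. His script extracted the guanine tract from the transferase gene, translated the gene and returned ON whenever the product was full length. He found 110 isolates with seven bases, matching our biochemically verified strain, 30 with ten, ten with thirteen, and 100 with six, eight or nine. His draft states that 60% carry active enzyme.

Forty of the 150 ON calls belong to lengths whose activity nobody has measured. Ten and thirteen bases keep the frame, but they insert one and two glycines. A transferase can lose detectable activity through just one added glycine, even within an existing glycine run, so a full-length translation cannot settle the question. The analysis should be revised as follows.

1. Keep the script's output as a frame column and create another column for function.
2. Take the verified length, seven, as the reference, and compute d = n − 7 for each length n.
3. Predict ON when d is zero and the rest of the gene matches the reference.
4. Predict OFF when d is not a multiple of three, after checking that the shift is not late enough to spare the functional protein.
5. Mark ten and thirteen as unresolved and remove them from the ON count. This is the correction that matters most. In a binary export, leave them blank.
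6. Report A/N to (A + U)/N, where A is the ON count, U the unresolved count and N the total. Here that gives 110/250 to 150/250, or 44% to 60%.
7. Assay several independent isolates of each unresolved length alongside seven-base and frameshifted controls, rechecking the tract in the cultures actually used. Use denatured protein or mass spectrometry, because nearby sugars can hide phosphorylcholine from antibodies on whole cells.
8. Before believing a negative, show that the surface protein is expressed, since it may switch independently.
9. Assign ON to a length that consistently yields the modification and OFF to one that consistently yields none. Where isolates with one allele differ, examine the rest of the pathway.

The concern rests on one enzyme, and the mechanism is unexplained. His 60% may prove right, but only if both longer alleles pass the assay.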